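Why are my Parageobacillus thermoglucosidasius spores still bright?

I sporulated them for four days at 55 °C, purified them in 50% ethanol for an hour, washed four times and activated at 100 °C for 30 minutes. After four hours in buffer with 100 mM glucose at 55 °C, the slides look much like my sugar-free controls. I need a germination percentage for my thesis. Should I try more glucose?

The likeliest cause is boiling spores that have already been through ethanol. Either step works as an activation, but in that sequence they can push germination down to 5% or less. Your washes do not prevent this. Ethanol might make germination proteins or the inner membrane sensitive to heat, although that is unproven.

Leave the glucose as it is. If you saved any washed, ethanol-purified stock, assay it without boiling. Otherwise, grow another crop, clean it with water alone, give it 100 °C for 30 minutes and put it on ice. Do not drop both treatments, since water washing alone leaves spores unresponsive.

Count 100–150 spores at the start and at four hours. Calculate p = (dark + grey)/n, with standard error √[p(1−p)/n], and list anything under about 5% as below quantification.

Few strains have been examined, so confirm the explanation by running neither treatment, each alone and both on three separate crops. Also plate your bright spores on rich agar before calling them dead, because they may well form colonies.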